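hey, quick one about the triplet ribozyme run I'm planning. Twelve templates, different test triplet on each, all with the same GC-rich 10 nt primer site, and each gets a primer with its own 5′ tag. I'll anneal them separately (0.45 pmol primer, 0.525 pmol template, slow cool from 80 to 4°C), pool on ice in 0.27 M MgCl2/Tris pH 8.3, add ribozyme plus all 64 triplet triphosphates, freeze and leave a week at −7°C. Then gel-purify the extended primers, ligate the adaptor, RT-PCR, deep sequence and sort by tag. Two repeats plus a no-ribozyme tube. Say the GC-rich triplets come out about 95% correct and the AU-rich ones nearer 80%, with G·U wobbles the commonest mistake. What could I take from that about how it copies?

The tag identifies the primer, so scoring assumes that each primer stays on its original template. All twelve share a binding site, and swapping would make correct copying look wrong. However, a GC-rich 10 bp RNA duplex in high magnesium, pooled on ice and held at −7°C, should have a lifetime well beyond a week. Separate annealing with excess template also leaves little free primer, and the spare templates have no obvious toehold for invasion. Swapping would yield the complements of other test triplets, whereas the supposed errors are mainly wobbles against the assigned template.

The no-ribozyme tube reveals background but provides almost no extended product, so it cannot calibrate recovery. Correct and incorrect products have different 3′ sequences, and adaptor ligation bias need not cancel between them. Yet 95% and 80% correspond to odds of 19:1 and 4:1, so creating the whole gap would require a nearly fivefold bias consistently aligned with triplet class. Individual sequences could be skewed appreciably, but such alignment across several templates is unlikely. RT-PCR and sequencing errors, roughly under 1% per triplet, are also too small.

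The classes differ in substrate availability as well. Complementary triplets can pair in the pool, especially GC-rich ones, so equal input does not guarantee equal free concentrations. This is part of copying with a full pool, but it prevents the percentages from being read as intrinsic catalytic selectivity.

The reasonable reading is that the ribozyme copies by template-directed pairing and, under these conditions, is more accurate on the GC-rich triplets tested, with about fourfold fewer errors. The wobbles suggest that pairing stability largely governs selection, with weak AU-rich matches competing less well against near matches. The figures are per incorporated triplet, averaging roughly 98% and 93% per base, and do not show whether discrimination occurs at binding or ligation.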